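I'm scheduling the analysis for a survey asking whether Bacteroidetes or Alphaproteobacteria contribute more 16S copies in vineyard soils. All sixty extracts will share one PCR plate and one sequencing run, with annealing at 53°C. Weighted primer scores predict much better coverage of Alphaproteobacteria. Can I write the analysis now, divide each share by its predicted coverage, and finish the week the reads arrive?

Batch effects would be most people's first question, but a single plate and run remove that concern. Your timetable depends instead on knowing in advance how a mixture will change during copying. Unequal recovery redistributes the whole total, so a forecast for one member alone can fail badly. People who clone pools of synthetic DNA meet this when they budget colony picking from the starting pool, only to find many designs scarce after cloning, for reasons still unresolved.

Coverage is your equivalent of their picking forecast. If Bacteroidetes actually amplify better than average, perhaps because local lineages differ from database entries, your division would boost a figure that is already too high. You might name the wrong winner.

Drop the adjustment, since coverage cannot be trusted even for the sign of the error. Now, tabulate unweighted mismatch counts beside your scores; they may agree better with sequencing, although the evidence is slim. Next, reserve bench time and aliquots of the same extracts for qPCR of both groups and total bacteria, preferably with two total-bacteria assays. Have your script flag read-to-qPCR share ratios both above and below one, judged against replicate scatter, and set the finishing date after that comparison.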